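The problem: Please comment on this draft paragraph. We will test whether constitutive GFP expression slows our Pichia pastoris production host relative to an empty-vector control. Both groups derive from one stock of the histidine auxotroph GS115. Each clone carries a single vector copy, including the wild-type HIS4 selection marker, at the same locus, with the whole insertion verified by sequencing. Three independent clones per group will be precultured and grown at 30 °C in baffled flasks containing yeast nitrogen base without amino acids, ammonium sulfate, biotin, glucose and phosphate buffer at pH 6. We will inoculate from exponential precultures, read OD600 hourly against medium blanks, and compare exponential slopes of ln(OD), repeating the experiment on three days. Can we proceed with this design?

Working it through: The value you will compare is the slope of ln(OD) against time. It represents growth rate provided that cells make biomass, biomass scatters light in steady proportion, and the instrument reports that scattering linearly. Attributing a difference to GFP further requires that nothing else separates the strains.

Could GFP change the reading without changing growth? It absorbs blue light and emits green, with essentially no absorbance at 600 nm, so direct interference is implausible. Expression might alter cell size and hence scattering per cell, but a constant factor moves the intercept of a logarithmic plot and leaves the slope alone. Exponential precultures make a drifting factor unlikely, and they also limit differences in lag. Dense cultures do read falsely low, but ordinary measurement within the instrument's linear range covers that.

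Could growth change for a reason other than GFP? In medium without amino acids, GS115 depends on the introduced HIS4, so unequal marker dosage or position could masquerade as an expression burden. Here both groups carry one verified copy at the same locus, which removes that explanation. Even if complementation were imperfect, they would share it. A stray mutation acquired during transformation could slow one clone, but it is unlikely to recur across three independent clones, and repeating on three days exposes day effects.

The medium might also hide a real cost by capping both groups at the same rate. However, biotin is supplied, the buffer counters acidification from ammonium use, and baffled flasks should provide enough oxygen at the low densities of exponential growth. Glucose would silence a methanol-inducible AOX1 construct, which is a known feature of Pichia, but your expression is constitutive, so the cells should be making GFP while you measure them.

None of these alternatives holds up against the design as written. The burden may prove small, and that would be a legitimate finding for this construct in this medium. I am confident that the comparison is sound, and you can proceed without changes.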